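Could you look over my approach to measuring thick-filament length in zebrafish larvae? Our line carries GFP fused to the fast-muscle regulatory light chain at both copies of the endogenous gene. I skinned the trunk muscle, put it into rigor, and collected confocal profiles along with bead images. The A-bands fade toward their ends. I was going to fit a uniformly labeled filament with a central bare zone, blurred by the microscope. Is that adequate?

Yes, use that model. Extra zonal densities become important when labeled subunits are partially exchanged into fibers in rigor. Incoming light chain then tends to favor the region outside overlap, probably because it gets in more easily, although labs differ on this and anyone using exchange should check their own fibers. Your light chain was made by the cells and incorporated before skinning. It never had to enter a rigor lattice from the bath, so that source of bias is absent.

1. Estimate the point spread function from your beads.
2. Select straight, well-registered myofibrils and subtract the background.
3. Model each A-band as two equally and uniformly labeled blocks separated by the bare zone.
4. Convolve this with the point spread function, and fit the center, amplitude and end-to-end length.
5. Inspect the residuals as you would for any fit, then average within each larva and report the variation among larvae.

Blur naturally produces the fading ends you describe. Report the length of the underlying model before blurring as your thick-filament length.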